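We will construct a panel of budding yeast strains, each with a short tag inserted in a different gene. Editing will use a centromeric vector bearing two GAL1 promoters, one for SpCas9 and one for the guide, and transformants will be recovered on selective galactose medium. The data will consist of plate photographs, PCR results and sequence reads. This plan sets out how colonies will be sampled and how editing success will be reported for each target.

Sampling will be restricted to small colonies, including for tags expected to be neutral. In this vector, promoter-to-promoter recombination excises Cas9 and preserves the marker, giving large colonies of which only about 5% are edited. Conventional picking of the largest would make working guides look like failures. Among small colonies, a good guide gives up to about 90%.

Each pick will be tested by PCR across its target, and positives will be sequenced. Success will be calculated as confirmed clones divided by small colonies tested, and labelled that way so that it is not read as a rate for all transformants. Tag effects on growth will be judged only after plasmid loss, when harmless edits grow normally.

The report can safely say that large colonies were avoided because this design loses Cas9 by recombination. It would overreach by attributing their size to escape from break-induced arrest or to savings on nuclease synthesis, which it may offer only as possibilities.

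Where small colonies yield few or no edits, we will try another guide.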